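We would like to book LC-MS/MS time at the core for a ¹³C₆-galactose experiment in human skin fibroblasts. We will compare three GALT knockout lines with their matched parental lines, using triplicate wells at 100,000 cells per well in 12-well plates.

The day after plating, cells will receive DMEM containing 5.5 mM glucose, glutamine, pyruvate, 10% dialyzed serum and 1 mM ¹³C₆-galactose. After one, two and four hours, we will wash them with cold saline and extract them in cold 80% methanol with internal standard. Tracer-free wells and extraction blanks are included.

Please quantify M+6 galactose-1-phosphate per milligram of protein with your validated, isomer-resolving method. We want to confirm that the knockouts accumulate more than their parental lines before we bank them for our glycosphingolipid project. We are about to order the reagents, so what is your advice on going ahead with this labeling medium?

The medium contains about five times as much glucose as galactose, so my first question is whether enough tracer will get in. The sugars share transporters, and glucose will slow galactose uptake. At 5.5 mM, though, that competition should be partial, and 1 mM galactose is a generous supply. Once inside, galactose is phosphorylated by galactokinase, for which glucose is not a meaningful competitor. Without GALT, the product has little onward route, whereas the parental cells can pass it along the Leloir pathway. I would expect a clear difference within your four hours.

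Removing glucose might raise the signal, but it would also stress the cells, and the knockouts cannot fall back on galactose. Keeping it makes the comparison easier to interpret. Unlabeled galactose from serum could dilute the tracer, but dialysis removes most of it, and galactose released within the cells will initially be unlabeled and so will not count as M+6.

On the analytical side, my main concern would be confusing galactose-1-phosphate with other hexose phosphates, particularly the M+6 glucose-1-phosphate that parental cells will make. Our method resolves those isomers, and your tracer-free wells and blanks will expose background interference. A well of 100,000 cells is a modest sample, so parental values may fall below the quantification limit. That would prevent an exact fold change, but knockout values well above the limit would still answer your question.

The knockouts could also clear a little galactose-1-phosphate through phosphatases or UDP-glucose pyrophosphorylase. I would not expect those routes to keep pace with its formation, and three time points will show whether the pool is rising or has leveled off. Having three matched pairs also makes it unlikely that one peculiar line will mislead you.

I am confident that this medium suits the confirmation you need before banking. Go ahead and order the reagents and book the time as planned.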